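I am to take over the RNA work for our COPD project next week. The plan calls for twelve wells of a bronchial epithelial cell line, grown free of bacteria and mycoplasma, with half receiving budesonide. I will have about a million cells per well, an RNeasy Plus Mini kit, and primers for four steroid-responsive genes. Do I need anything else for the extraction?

If these were patients' sputum cells, I would expect bacterial DNA to get through the eliminator column and be read as RNA. I would then vortex them in lysis buffer with small ceramic beads, which probably crack bacteria that the buffer spares. But my cultures contain no bacteria, including mycoplasma, so there is no such DNA to remove. Sharing a disease label with sputum work changes nothing. I will follow the kit's standard instructions, keep my usual controls for human DNA, and order no beads.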